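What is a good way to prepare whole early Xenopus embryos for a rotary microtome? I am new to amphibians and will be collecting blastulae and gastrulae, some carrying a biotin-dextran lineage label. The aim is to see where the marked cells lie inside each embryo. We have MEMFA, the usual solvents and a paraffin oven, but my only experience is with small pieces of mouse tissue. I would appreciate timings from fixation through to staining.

The step most likely to surprise you is clearing: **these embryos stay in xylene all night**. With mouse tissue you probably learned to limit xylene to prevent brittleness, and half an hour seems ample for something so small. For early stages loaded with yolk, though, clearing roughly 25–30 times longer is reported to give better sections. It may be that alcohol escapes slowly from yolk and blocks the wax during a short infiltration, though that is conjecture.

To make the blocks:

1. Give the embryos at least an hour in MEMFA.
2. Move them to 70% ethanol for 24 hours.
3. Dehydrate in absolute ethanol for an hour and absolute isopropanol for another.
4. **Soak them in pure xylene for 12–16 hours**, from evening until morning. Room temperature is a sensible choice.
5. Give them one hour in paraffin at 65°C, then embed and section at 8–10 μm.

To reveal the biotin-dextran, which tolerates this processing:

1. Dewax and rehydrate with two minutes each in xylene, absolute ethanol and 70% ethanol.
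2. Rinse in Tris-buffered saline at pH 7.5.
3. Leave overnight at room temperature in a 1:5,000 dilution of streptavidin–alkaline phosphatase.
4. Wash, then equilibrate in phosphatase reaction buffer at pH 9.5.
5. Develop in 10% BM purple overnight at 4°C, protected from light.

Practise on expendable siblings, watching for loss of vegetal yolk or tears in the blastocoel roof. If the middle is mushy or drops out, resist cutting back the xylene. First ask whether dehydration, clearing or wax penetration was incomplete.

The recommendation comes from one lab's practical experience, and 12–16 hours is not a proven optimum. You can tune it by splitting a batch, altering only the clearing time, and comparing intact sections as a fraction of each embryo's total. Do not assume it carries over to older, yolk-poor tissue, different fixatives or longer in hot wax, and test any other label separately.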